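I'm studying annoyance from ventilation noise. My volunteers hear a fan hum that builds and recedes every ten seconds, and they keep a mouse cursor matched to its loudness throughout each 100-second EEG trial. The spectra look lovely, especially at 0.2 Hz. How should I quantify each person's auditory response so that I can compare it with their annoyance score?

Such spectra arise from both hearing and tracking. Each swell can evoke a brief transient, while rating can add harmonics yet barely alter the fundamental. Summing peaks could therefore mostly capture the mouse task.

Remove the transients first with median-based filtering, then take trial-averaged log power at 0.1 Hz minus its mean at 0.09 and 0.11 Hz. If nothing reliable remains, which is plausible for sound, report that. Evidence is limited, so replay the hum without rating. Use 0.2 Hz only if it survives there, estimated from those runs.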